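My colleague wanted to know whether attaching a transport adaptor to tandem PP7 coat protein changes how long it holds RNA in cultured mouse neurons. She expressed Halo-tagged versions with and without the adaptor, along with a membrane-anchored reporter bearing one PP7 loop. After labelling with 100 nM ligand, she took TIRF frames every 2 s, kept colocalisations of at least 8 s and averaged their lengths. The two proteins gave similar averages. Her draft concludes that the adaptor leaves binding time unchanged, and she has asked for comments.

These movies are suited to scoring recruitment, but they cannot support the conclusion about binding time. Although the coat protein binds tightly in a tube, its stays in cells can average only about 3.6 s. A cutoff T keeps a fraction exp(−T/τ) of visits with mean τ, so her filter would retain about one in nine. Every retained event also includes the same 8 s minimum, which makes different proteins look alike. With dense labelling and 2 s frames, a quick replacement on the same loop can pass for continued binding as well.

I recommend the following revision.

1. Use the existing movies to report the share of mRNAs with at least one 8 s event in a 5 min window. Include only cells with more than 15 mRNAs, and add a control lacking the loop. Describe this as recruitment, since it does not measure occupancy.
2. Collect new movies for dwell, with ligand lowered to about 1 nM and 100 ms protein exposures. Pilot at 0.3 s per frame, then set the interval near or below a tenth of the shorter mean dwell.
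3. Assign bound and unbound states with minimal bridging, and drop the 8 s requirement. Fit each protein's on-time distribution, correcting for the detection limit and for tracks that end early.
4. Check that dwell holds steady across a wide range of laser powers and falls on a mutant loop with roughly tenfold weaker binding. With both checks passed and the RNA still in view, she can interpret disappearances as release.
5. Compare the fitted dwell times across independent cultures. She should not convert the waits between visits into affinities, because they depend on free protein concentration and labelling.

The 3.6 s estimate comes from a single construct in U2OS cells and may not hold in neurons. Her adaptor-free protein, imaged at the faster rate, will provide the proper baseline.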